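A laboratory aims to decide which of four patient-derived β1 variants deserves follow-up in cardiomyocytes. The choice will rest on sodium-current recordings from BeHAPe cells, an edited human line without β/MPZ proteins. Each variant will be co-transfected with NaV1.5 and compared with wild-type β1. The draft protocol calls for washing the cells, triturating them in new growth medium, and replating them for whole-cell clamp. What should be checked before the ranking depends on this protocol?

Replace the new growth medium with conditioned medium at the wash, resuspension and replating steps. Fresh medium blebs BeHAPe membranes and makes the cells unrecordable, which would leave too little data to rank the variants. Conditioned medium keeps them smooth.

Obtain it from a BeHAPe culture held for one week after confluence in IMDM with 10% fetal calf serum. Filter it at 0.22 µm and store it at 4 °C. Cut back the trituration as well, since shear is more likely than not to aggravate matters.

Do not score blebbing as a defect of a variant. Of the two explanations for the line's fragility, a stray editing change and the loss of β/MPZ proteins, the first is the better bet. Cells can bleb even with subunits restored.

If blebs continue, compare ordinary trituration against a 10 µm mesh with light pipetting on one split culture, scoring blind and counting seals the next day. Change stock or line if both bleb heavily. Otherwise, schedule a slow series and rank the variants from well-sealed cells only.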